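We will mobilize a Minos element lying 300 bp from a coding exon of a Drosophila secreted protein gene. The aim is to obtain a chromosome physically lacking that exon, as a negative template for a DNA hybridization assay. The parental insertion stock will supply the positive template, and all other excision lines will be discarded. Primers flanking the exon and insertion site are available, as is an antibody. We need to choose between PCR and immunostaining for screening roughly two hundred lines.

The required product is a defined coding deletion, and it will be used only as DNA. No conclusion will depend on whether any excision line makes protein.

Band size becomes misleading when it is taken as evidence of gene function. A Minos line can lack detectable protein after complete excision with no coding change, so a line intended as a functional control needs a protein or phenotype check. Here, such a line would still contain the exon and would be of no use as a negative template. Staining could not tell it from the deletion we need, whereas PCR examines the relevant stretch directly.

We will amplify across the region in each line that has lost the marker, alongside wild-type DNA and a reaction without template. Products shorter than wild type will be sequenced to locate both breakpoints. A line qualifies if the whole exon is missing, and an exon-specific PCR on homozygous DNA will confirm its absence.

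We will screen by PCR and discard lines that retain the exon without staining them.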